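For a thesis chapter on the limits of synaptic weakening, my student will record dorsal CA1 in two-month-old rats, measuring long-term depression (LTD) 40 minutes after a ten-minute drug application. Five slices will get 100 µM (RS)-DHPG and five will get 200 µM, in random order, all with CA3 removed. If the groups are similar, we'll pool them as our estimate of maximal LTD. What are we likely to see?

Consider how close together those two doses are. Graded drug responses commonly rise over a hundredfold range of concentration, so a twofold step covers little of the climb. With a few noisy measurements, neighbouring points on the slope can be statistically indistinguishable, and are then easily mistaken for a plateau.

Both of your doses lie near the middle of the dorsal LTD curve. As a rough guide, expect a loss of a fifth to a quarter of the response at 100 µM and a third or so at 200 µM, although the cutting method shifts these values. Five slices per group could easily miss that difference. You would then pool them and report a limit near 30%, when the tissue can probably lose more than half.

The EC50 for dorsal LTD is about 120 µM, so the standard 100 µM reaches only around half the maximum, even though it comes close to saturating receptor assays. No one has established why, and the estimates rest on little data, so have your student locate the plateau directly. Use vehicle, 10, 30, 100 and 300 µM, then 1 and 3 mM, with one concentration per slice. At the top doses, check the pH, fibre volley stability and block by combined mGlu1 and mGlu5 antagonists. LTD should level off around 1 mM, and you can report the fitted maximum if it is well constrained and 3 mM gives much the same depression.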